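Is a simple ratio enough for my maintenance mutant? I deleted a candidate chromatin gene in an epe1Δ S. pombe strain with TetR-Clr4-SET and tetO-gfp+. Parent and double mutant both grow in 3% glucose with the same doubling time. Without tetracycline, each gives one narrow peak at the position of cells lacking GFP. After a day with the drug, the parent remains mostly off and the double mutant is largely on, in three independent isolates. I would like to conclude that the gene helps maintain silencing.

The ratio is appropriate, and your conclusion is reasonable. This assay becomes hard to interpret when a mutation or medium impairs silencing while the tether is still in place. That is the concern with git3Δ and low glucose, where cells can be expressing GFP before release and dividing by the initial off fraction cannot put them on equal terms with controls. Your untreated parent and double mutant both sit in a single peak with the GFP-negative cells, so they started comparably silenced.

Go ahead with the ordinary calculation. Take the 99th percentile of the GFP-negative sample as your cutoff and apply it unchanged throughout. For every isolate, compute retention as the fraction below the cutoff at 24 hours divided by the fraction below it before tetracycline. Show the individual values next to the parent's, along with the histograms. Because the doubling times agree, equal hours also mean equal generations.

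You can then state that, in the epe1Δ background, the gene is dispensable for tethered silencing of this reporter but helps maintain it after release. You do not need to presort the cells.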